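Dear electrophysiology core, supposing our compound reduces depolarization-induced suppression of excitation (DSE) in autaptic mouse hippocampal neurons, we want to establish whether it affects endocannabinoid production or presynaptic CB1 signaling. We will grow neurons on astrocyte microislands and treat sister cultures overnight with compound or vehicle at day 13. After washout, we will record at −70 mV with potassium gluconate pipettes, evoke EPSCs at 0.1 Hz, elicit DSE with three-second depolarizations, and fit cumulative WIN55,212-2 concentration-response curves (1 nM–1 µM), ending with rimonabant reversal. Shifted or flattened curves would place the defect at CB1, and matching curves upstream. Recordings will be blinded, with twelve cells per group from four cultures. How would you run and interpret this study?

DSE requires calcium entry, synthesis of 2-arachidonoylglycerol (2-AG), survival of that lipid until it reaches the terminal, and CB1-mediated inhibition of release. Applying an agonist bypasses production, so the logic is sound to the extent that the applied agonist behaves like the natural one.

Several technical risks look manageable. WIN55,212-2 washes out poorly, but cumulative dosing does not require washout, and rimonabant reversal helps distinguish receptor-mediated inhibition from rundown. Direct calcium channel effects become a concern mainly at or above the top of the proposed range. Stimulation at 0.1 Hz samples DSE coarsely, but adequately for a response lasting tens of seconds. Receptor reserve could hide a loss of CB1 at a saturating dose, but a full curve should expose it as a rightward shift.

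The identity of the agonist is harder to dismiss. WIN55,212-2 is a synthetic aminoalkylindole that contacts and activates CB1 differently from 2-AG. Allosteric modulators and receptor-associated proteins can weaken the response to one agonist while largely sparing another. A lipophilic compound retained after washout, or an overnight change in receptor coupling, could therefore impair 2-AG signaling at CB1 and leave the WIN curves matched, though evidence that WIN can miss such a defect is mixed across laboratories. Faster presynaptic breakdown of 2-AG would also go undetected, because monoacylglycerol lipase does not degrade WIN. Either case could be mistaken for reduced production.

Shifted WIN curves would support a defect at CB1 or its effectors with reasonable confidence, but matching curves carry a real risk of misplacing the defect. The study should proceed with one addition: concentration-response curves for freshly prepared 2-AG in treated and vehicle sister cultures. Reduced DSE with normal responses to both agonists would make impaired production or release the likely explanation. A weakened response to 2-AG alone would instead point to agonist-selective CB1 modulation or faster clearance.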